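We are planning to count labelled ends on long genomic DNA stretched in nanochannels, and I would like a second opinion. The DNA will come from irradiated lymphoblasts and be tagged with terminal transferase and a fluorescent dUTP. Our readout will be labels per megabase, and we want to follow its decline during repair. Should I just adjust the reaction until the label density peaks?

Peak density could reflect handling damage or stray dye. In fixed human cells, signals reportedly dwindle with shorter reactions or more natural dNTPs, yet may not all be breaks. Purified DNA needs checking separately.

Extract irradiated and unirradiated DNA identically. Try 50 µM dye-dUTP with 10 µM total dNTPs for 12 hours at 37 °C, alongside a one-hour variant and a 100 µM dNTP variant. Include enzyme-free samples at both times, and keep detection thresholds equal. Follow repair using the reaction with the greatest irradiated-minus-unirradiated density and few enzyme-free labels.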